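Dear student,

The logrank test is meant to tell whether two groups survive differently, by accumulating evidence over all deaths. In worms kept warm, though, diet chiefly affects who dies young, and later deaths can wash out the signal. Whenever a difference belongs to one subset, counting everyone together pulls it towards zero. I thought of this on reading your plan.

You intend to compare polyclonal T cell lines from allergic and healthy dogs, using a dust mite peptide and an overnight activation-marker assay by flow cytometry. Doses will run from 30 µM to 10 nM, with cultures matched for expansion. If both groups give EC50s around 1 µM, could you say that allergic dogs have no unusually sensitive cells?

Your fit also counts everyone together. Cells triggered by traces of peptide are like the worms that die young, and the commoner clones supply the mass of later events. You might therefore deny the very difference you are seeking. For dog cells in this assay, that is only a suspicion, but you can test it.

EC50 speaks for most responders, so look for a high-avidity minority in the curve's low-dose tail. Dilute to about 10 pM, acquire enough cells to resolve a few percent of maximum, and compare the last concentrations still giving twice the unstimulated signal. Before believing a difference, make sure that it holds after scaling for each line's top response.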